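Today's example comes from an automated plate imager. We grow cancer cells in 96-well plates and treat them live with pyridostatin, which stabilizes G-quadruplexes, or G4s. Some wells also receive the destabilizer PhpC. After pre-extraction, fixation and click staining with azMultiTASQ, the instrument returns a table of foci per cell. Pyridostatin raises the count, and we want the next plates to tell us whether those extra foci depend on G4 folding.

The wells that matter most on your new plates are those containing only PhpC. You might expect a destabilizer to remove foci, but with this staining it can add them, perhaps by half in the nucleus and severalfold in the cytoplasm. Nobody knows why. If you compare the combination directly with pyridostatin, that higher starting point can conceal real suppression, however many cells the machine counts.

So give every plate four groups: vehicle, V; ligand, L; PhpC, P; and PhpC followed by ligand, PL. Add 20 µM PhpC, wait an hour, add the ligand and continue for four hours. Try 2 µM pyridostatin first, settling on the lowest subtoxic dose that reliably raises counts. PhpC binds weakly, so it needs a head start and modest competition.

Pre-extract, fix, apply 20 µM probe for an hour, and click on the dye. Have the software count nucleus and cytoplasm separately, omit nucleoli, and hold thresholds constant within an experiment. Where faint cytoplasm defeats it, draw the outlines yourself.

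Now take the means from each independent experiment and calculate R = (PL/P)/(L/V). You are asking whether the ligand produces a smaller rise when it starts from PhpC. You need L/V clearly above one and R below one, and you test log R against zero across experiments. Finding no significant difference between PL and P won't do.

Remember that a large denominator shrinks any ratio. Report P/V, check that PL − P is less than L − V, and look for crowded spots that have saturated the count.

Finally, repeat the layout with γH2AX, a damage marker that PhpC alone should leave steady. You may need about 10 µM pyridostatin, and you should expect only partial suppression. The imaging evidence for all this is thin, and PhpC can lower the signal with other probes, so measure its baseline whenever you change protocols.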